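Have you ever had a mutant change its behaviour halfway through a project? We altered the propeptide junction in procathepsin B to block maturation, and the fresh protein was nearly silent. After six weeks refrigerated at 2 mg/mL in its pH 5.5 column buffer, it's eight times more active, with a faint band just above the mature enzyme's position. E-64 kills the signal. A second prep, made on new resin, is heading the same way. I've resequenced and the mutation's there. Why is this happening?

Your mutant is most likely slowly processing itself in the fridge. Procathepsin B has slight intrinsic activity, and pH 5.5 loosens its propeptide. With the usual junction altered, it can still be cut further upstream, leaving active enzyme with a short extension, which fits your band. That enzyme then activates its neighbours, especially at 2 mg/mL, and a little conversion gives a large rise over a nearly silent baseline.

Less likely is a copurifying host cysteine protease, which neither E-64 nor new resin excludes.

1. Incubate fresh protein at 0.2 and 2 mg/mL, at pH 5.5 and 7.5, for a few days at room temperature. Seed a duplicate set with 1% aged material, then compare gels and activity at equal protein concentrations. Faster conversion with acid, concentration and seeding supports autoprocessing.

2. For a firm distinction, add a catalytic cysteine to alanine mutation and purify identically. If that still gets clipped, you have a contaminant and need another step, such as ion exchange.

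3. Store future preps at pH 7.5, flash-frozen in single-use aliquots at −80 °C, and acidify just before assaying. Retire the aged stocks and recheck results obtained with them.

If you need a more resistant mutant, map the cut by N-terminal sequencing first, though cleavage may simply move again. Where activity is unnecessary, use the catalytic mutant.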